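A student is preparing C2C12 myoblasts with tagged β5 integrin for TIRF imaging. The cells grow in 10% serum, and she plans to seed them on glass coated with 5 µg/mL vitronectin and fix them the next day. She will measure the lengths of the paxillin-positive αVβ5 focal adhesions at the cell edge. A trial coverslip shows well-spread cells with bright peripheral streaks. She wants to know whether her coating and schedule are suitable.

**1. When would a short culture on vitronectin be a poor choice?**

It would be poor for large αVβ5 networks, which take roughly ten days there. Fibrillar collagen I appears to produce them within three.

**2. Does that concern apply to her experiment?**

It does not, because her targets are paxillin-positive focal adhesions. These form on vitronectin within a day.

**3. How should she proceed?**

She should keep her coating and fix at 24 hours as planned. She can then outline the streaks containing both β5 and paxillin and measure their lengths.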